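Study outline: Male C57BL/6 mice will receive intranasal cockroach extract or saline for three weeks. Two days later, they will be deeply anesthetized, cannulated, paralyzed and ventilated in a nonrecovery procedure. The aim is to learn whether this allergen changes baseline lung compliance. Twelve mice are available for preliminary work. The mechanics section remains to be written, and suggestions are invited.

Comments: Breathing efforts often spoil mechanics recordings, but paralysis takes care of them.

The open issue is how much of a curved response one number will represent. A slope taken from an arbitrary starting state can remain nearly constant while the complete curve changes substantially. Default ventilator routines take just such slopes from partly filled lungs, so they could understate this allergen's effect and lead us to declare it absent.

In female BALB/c mice given house dust mite, oscillometry and partial loops show losses of about 3% and 6%, although full-range compliance is down about 35%. Removing the gas beforehand probably helps by providing a common zero. The evidence is narrow, and a different strain, sex and allergen require their own check.

1. Use the twelve mice as a pilot, six per group, recording oscillometry and partial loops first.
2. Degas with about five minutes of pure oxygen followed by five of airway occlusion.
3. Inflate slowly to 40 cmH₂O, deflate to −10, and fit one consistent linear deflation window, around 3–7 cmH₂O.
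4. Compare the three deficits. If the pattern carries over, the full-range one should be much the largest.
5. Size the main study from the full-range results, and make no claim of normal compliance from the smaller maneuvers alone.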